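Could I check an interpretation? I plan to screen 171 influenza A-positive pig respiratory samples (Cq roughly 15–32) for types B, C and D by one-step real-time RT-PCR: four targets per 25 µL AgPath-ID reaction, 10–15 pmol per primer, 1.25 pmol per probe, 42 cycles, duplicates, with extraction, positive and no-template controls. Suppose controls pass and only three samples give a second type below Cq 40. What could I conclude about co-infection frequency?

You could conclude only that at least three of 171 samples, about 1.8%, contain a second type. You couldn't yet say that co-infection is rare.

What bothers me is that every tube contains influenza A, sometimes a great deal. Could it crowd out a weaker target? At similar efficiencies, A at Cq 15 outnumbers a virus at Cq 32 roughly 100,000-fold. Your primers are at 400–600 nM, so the A reaction isn't primer-limited, and the low probe concentration doesn't restrain it. It will plateau many cycles earlier, with accumulated product tying up polymerase, and the second curve may flatten or never appear. That would remove exactly the samples you want to count. Duplicates would fail together, and ordinary positive controls don't test this imbalance.

I'd rerun the extracts for B, C and D with the A primers and probe left out, since you already know their A status. Spiking near-limit targets into your strongest A samples would show how much sensitivity the fourplex loses. If the rerun still finds three, then detectable co-infection really is uncommon.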